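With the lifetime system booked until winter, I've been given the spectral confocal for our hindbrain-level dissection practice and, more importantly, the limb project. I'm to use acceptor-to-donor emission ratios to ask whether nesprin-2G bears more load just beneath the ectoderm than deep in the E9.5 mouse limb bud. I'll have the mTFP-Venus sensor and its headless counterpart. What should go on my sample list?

My first instinct is to divide everything by the headless ratio and call anything below one tension. That assumes the control has the higher FRET, as most do. But this sensor has higher FRET than its control in mouse limb bud, and gains more on relaxation. Changing detectors won't alter what the molecules do. I should expect values above one, and they won't by themselves mean compression or a broken sensor.

So I need a perturbation most of all: both lines in roller culture for 1 h, with 5 µM Y-27632 or vehicle. In my readout, relaxation should raise the sensor ratio while the headless ratio stays put. I also need donor-only tissue, which gives me the spectrum with no transfer.

I'll lock the acquisition settings, subtract background and compare group means, as scatter won't tell me which construct senses force. I'll check that both outline the nucleus and that the headless ratio is flat with depth.

I'm requesting all three lines for the same sessions, and my figure will show superficial versus deep sensor ratios as relative tension, next to the drug shift.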